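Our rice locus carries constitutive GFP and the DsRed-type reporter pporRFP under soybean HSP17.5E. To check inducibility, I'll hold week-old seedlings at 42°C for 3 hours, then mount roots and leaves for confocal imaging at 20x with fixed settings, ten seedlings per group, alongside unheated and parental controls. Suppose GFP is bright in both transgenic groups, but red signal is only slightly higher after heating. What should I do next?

At face value, bright GFP says the locus is present and expressed, and the small red increase says the soybean promoter responds poorly in rice. That would send you towards a harsher heat treatment or another promoter.

But consider how old the red protein is when you image it. DsRed-type proteins must fold, assemble into tetramers and form their chromophore through slow oxidation steps, which can take from hours to a day or more, depending on the variant. If you mount straight after the pulse, the oldest induced molecules are only three hours old and most are younger. Much of the induced transcript may not even have been translated. GFP offers no reassurance, because it has been accumulating for days. Even strong induction could therefore give just the slight rise you describe.

Repeat the same pulse, return the seedlings to their normal temperature, and image at about 0, 6, 24, 48 and 72 hours, with matched unheated and parental seedlings and fixed settings. Roots will be easiest to read because they lack chlorophyll. Also harvest a few seedlings during and at the end of heating for pporRFP RT-qPCR, which tests the promoter independently of maturation.

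Only if both transcript and later fluorescence stay low should you suspect the promoter or heat regime. For now, the images were taken too early to judge inducibility, so keep the construct and add the recovery period.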